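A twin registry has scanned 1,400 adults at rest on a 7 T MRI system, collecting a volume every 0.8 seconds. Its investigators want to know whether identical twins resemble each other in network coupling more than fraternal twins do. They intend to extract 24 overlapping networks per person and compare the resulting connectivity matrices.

A broad brain network carries several distinct signals, so one time course may miss half or more of its variance.

**Why might 24 networks mislead the investigators?** Merging those signals probably introduces spurious, person-dependent edges, which would cloud comparisons between twins. With 100–150 modes, stochastic PROFUMO represents subcomponents alongside their parent networks. Expect sparser connectivity and much greater similarity across participants.

**What should they compute?** They should fit about 25, 100 and 150 modes, estimate partial correlations with Tikhonov regularisation of 0.01, apply z = atanh(r) and correlate upper triangles between people. They should select the fit that best predicts a separate trait, keeping twins together in cross-validation folds. Repeating with time courses regressed without the group prior checks whether shrinkage explains the similarity.

**What must they verify before comparing fits?** The additional modes must be non-empty and non-artefactual in both group and individual maps. Classic PROFUMO can leave just 40 or so. The stochastic version may also need modest, uniform smoothing and data that have not undergone subject-level SVD reduction.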